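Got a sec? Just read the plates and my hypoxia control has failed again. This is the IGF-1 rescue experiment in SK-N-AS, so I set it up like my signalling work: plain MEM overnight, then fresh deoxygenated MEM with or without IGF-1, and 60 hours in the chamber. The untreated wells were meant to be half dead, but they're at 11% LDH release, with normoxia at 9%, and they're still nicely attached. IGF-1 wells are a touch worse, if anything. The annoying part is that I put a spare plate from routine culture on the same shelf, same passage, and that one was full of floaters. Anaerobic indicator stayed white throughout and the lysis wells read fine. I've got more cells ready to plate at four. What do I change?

Drop the overnight starvation and keep 10% serum in the deoxygenated medium. Starved neuroblastoma cells can survive hypoxia on glycolysis, probably because they spend less ATP making protein. That fits your spare plate dying. IGF-1 stimulates translation and glucose use, so it may worsen this injury.

At four, plate at the spare's density and copy its volume and feeding schedule. Serum removal increases death in some lines, so compare complete medium with plain MEM, each with and without IGF-1, plus air controls. Since serum can mask IGF-1, add a serum-free pair with glucose reduced to about 1 mM as your fallback.

Check at 24, 48 and 72 hours, and use medium-matched blanks because serum contains LDH. If you still have today's plates, measure glucose in both now. Depletion only in the spare would suggest that medium exhaustion contributed.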